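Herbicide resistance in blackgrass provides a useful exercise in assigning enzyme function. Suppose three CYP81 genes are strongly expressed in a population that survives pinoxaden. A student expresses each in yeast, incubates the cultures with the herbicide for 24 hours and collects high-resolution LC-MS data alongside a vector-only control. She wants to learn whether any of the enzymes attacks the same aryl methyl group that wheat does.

The analysis begins with predicting what will survive the incubation. Pinoxaden loses its ester to give an ion at [M+H]+ 317.186. Methyl hydroxylation adds 15.995 Da, giving a primary alcohol at 333.181. Further oxidation gives the aldehyde at 331.165 and the acid at 347.160, which are 13.979 and 29.974 Da above the de-esterified parent.

The student should extract all three and expect the acid. Looking only for wheat's alcohol could lead her to reject every active enzyme. Although yeast readily reduces aldehydes, material that reaches the acid effectively cannot return, and a day may leave no measurable alcohol. Whether the P450 or host dehydrogenases drive this is unsettled.

She should examine the medium, where even a small peak deserves attention. A credible acid signal exceeds the vector-only background and is verified by fragmentation or comparison with a standard.

Negative results require more work. An easier substrate such as chlorotoluron establishes that an enzyme is functional, but cultures that pass this test can still miss activity toward another herbicide. She must therefore try her negative enzymes in microsomes, just as she would try microsomal negatives in living yeast. Disagreement calls for matched concentrations and an uptake measurement. Microsomes with a known P450 content are also necessary if she wants specific activities.

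Two experiments help explain a positive result. Sampling after 1, 3 and 6 hours may catch the alcohol before it disappears, and supplying that alcohol to control yeast tests whether the host can make the acid. Enzyme-dependent acid supports attack on the methyl group without showing which metabolite predominates in blackgrass.

The prediction has a slim basis, limited to one strain and time point. Shorter incubations may favor the alcohol, other herbicides can retain their hydroxylated products, and phenols and secondary alcohols have no such path to an acid.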